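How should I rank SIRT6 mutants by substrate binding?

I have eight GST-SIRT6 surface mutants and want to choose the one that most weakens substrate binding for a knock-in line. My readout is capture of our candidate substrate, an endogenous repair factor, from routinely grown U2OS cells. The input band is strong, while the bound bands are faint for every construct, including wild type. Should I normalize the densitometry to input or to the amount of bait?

Best answer: Make new lysate from cells grown with 10 mM nicotinamide for their last 24 hours, with vehicle-treated dishes alongside. Enzymes often hold substrate more tightly than product, and the cells' own sirtuins may have deacylated your repair factor before harvest. It would still blot well in the input, but you could be ranking mutants on little more than background. Adding inhibitor to your existing lysate cannot put the acyl groups back.

Start with wild-type bait and GST alone. Incubate about 500 µg of each lysate with 30 µg of immobilized protein overnight at 4°C without added NAD⁺, then wash five times. Divide each bound signal by its own lysate's input, because treatment may change prey abundance. Adjust the exposure according to prey acylation, abundance and cell viability.

Support for this approach comes from one enzyme and prey pair, so confirm that wild-type capture improves before comparing mutants at equal bait loading. Before committing to a knock-in, also test deacylation directly. Nicotinamide inhibits sirtuins broadly, so better binding cannot prove that your factor is a SIRT6 substrate.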